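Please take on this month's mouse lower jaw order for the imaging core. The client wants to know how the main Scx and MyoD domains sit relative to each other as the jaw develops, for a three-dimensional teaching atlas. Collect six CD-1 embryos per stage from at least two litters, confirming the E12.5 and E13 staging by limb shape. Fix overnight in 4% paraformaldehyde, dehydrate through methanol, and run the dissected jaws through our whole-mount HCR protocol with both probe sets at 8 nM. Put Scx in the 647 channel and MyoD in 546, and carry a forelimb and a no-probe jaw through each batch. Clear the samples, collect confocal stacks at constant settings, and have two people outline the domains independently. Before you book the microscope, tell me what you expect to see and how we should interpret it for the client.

I expect MyoD to mark the forming muscles of the tongue and floor of the mouth, plus whatever chewing muscle the dissection retains. Scx should lie beside and between these masses, concentrated at future attachments and along the tongue's midline. By E13 the domains will probably be sharper and more tendon-like, although I am less sure how obvious half a day's change will be. Litters can differ by nearly that much, which the limb staging should take care of.

The jaws should be roughly one to two millimetres across and under a millimetre thick, so I need to consider whether a dim centre could masquerade as absent expression. That thickness is ordinarily manageable with short HCR probes and clearing, and 8 nM is a normal working concentration. The forelimb will expose a failed batch, while deep MyoD signal in the tongue will give some reassurance about penetration. Blood could glow in the 546 channel, but the no-probe jaw will reveal that, and the likely weaker Scx signal is already in the quieter far-red channel.

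Apparent overlap is the likeliest source of misreading. At low magnification an optical section may be around 10 µm deep, about one cell, so intermingled tendon and muscle progenitors could look double-labelled. The main domains, however, span something like a hundred to several hundred micrometres. Blurring by a cell or two will not rearrange them, and neither should modest shrinkage in methanol. Six embryos per stage and two independent outliners should be enough to show which boundaries are reproducible.

I will run the order as written and book the microscope. For the client, I will present the result as a map of neighbouring and locally interwoven tendon or connective tissue and muscle-forming territories at two stages, with shared areas described as regional overlap that does not establish expression of both genes in one cell.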